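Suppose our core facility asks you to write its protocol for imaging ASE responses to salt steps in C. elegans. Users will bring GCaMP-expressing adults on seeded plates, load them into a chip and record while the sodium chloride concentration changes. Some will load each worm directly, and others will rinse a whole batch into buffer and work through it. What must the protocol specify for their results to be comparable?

It must specify time off food, because those two users are preparing different animals. In the olfactory neuron AWC, wild-type adults fresh from the lawn show no evident calcium rise after a one-minute odor pulse, perhaps owing to their nutritional state, while food-deprived adults respond. Not every lab finds this, and ASE may behave differently. So test your salt step on about ten fed worms and ten held on a food-free plate, in one session. If the held worms respond better, prescribe that wait. Either way, require users to log and match minutes off food, counting buffer and chip time.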